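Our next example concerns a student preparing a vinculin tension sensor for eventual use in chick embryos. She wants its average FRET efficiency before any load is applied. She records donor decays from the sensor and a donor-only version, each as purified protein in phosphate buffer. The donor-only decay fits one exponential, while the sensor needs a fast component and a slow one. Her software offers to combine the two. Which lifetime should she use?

She should keep both components and take the ordinary amplitude-weighted mean. Fit the decay with the instrument response included, calculate τmean = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), and then use E = 1 − τmean/τ(donor-only).

When would that mislead us? In tissue, a fast component is probably autofluorescence. There we estimate its lifetime from the whole field, hold it fixed in local fits and report only the signal lifetime. But look at what is in her tube. She has purified protein and buffer, with no tissue to glow. Her fast component reflects donors transferring energy efficiently, and discarding it would underestimate FRET.

Notice also that nothing pulls on a protein free in solution, so she needs no truncated construct to represent the unloaded state. Those constructs usually read shorter than their sensors, although limited evidence shows the reverse for two nuclear envelope sensors in mouse embryos. That is why work in embryos calls for checking means, localisation, regional stability and responses to changed force. Today she has the intact molecule already unloaded, and she can report its efficiency directly.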